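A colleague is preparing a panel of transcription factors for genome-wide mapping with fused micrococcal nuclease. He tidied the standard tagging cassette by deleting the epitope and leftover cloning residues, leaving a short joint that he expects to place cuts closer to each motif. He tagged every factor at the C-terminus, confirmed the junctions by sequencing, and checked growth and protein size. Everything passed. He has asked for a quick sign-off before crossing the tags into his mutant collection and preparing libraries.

I would hold the crosses. The deleted residues were part of the tether, and none of these checks shows that the nuclease can still reach DNA.

The effect will depend on each factor's terminus. Where it is a long flexible tail, cuts will probably fall much as before. Where another domain holds it away from DNA, cleavage may disappear. Some factors could therefore look like non-binders, with no gain in resolution for the rest.

He should restore the linker of about 33 residues, including triple FLAG, ahead of MNase residues 83–231. Next he should examine what lies between each binding domain and its termini, and consider tagging the opposite end where he needs another cutting pattern. Every parent needs a calcium-dependent cleavage test before crossing. Abundant factors should smear genomic DNA by about 2.5 minutes, while free nuclear MNase barely does. Libraries should come from much shorter digests, within 10–60 seconds.

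Short linkers do suit some proteins, and the evidence is sparse, so he can keep his existing strains for comparison with the long versions.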